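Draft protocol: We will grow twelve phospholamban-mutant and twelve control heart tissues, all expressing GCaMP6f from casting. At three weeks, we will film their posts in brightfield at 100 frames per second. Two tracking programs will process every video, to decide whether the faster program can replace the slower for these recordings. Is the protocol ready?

Comments: Both groups carry a reporter that can act on them, which can distort the contrast between them. Inducing a fluorescent label with arabinose, for unknown reasons, can similarly make normal Pseudomonas behave more like secretion-defective mutants. Here, GCaMP6f may well strengthen the mutants, probably through Ca²⁺ buffering, and weaken the controls slightly.

That would mislead anyone estimating disease severity. Your comparison, however, is between two programs reading identical frames. Whatever the sensor does to a contraction, both receive the same movement to measure. Go ahead.

1. Grow and film the tissues as drafted.
2. Run both programs with the same calibration.
3. Plot their paired differences against mean deflection, and switch if agreement meets your tolerance.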